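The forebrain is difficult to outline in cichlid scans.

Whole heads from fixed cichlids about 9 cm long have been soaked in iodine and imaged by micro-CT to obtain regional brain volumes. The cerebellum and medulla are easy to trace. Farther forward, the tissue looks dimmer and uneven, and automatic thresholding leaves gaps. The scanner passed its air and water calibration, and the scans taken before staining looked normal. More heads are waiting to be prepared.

Look for a dark band joining two very bright lenses, with streaks around them. This pattern points to beam hardening by iodine-laden lenses. Recalibrating cannot remove such a local effect, and a longer soak risks overstaining the forebrain. A dip confined to the centre of thick tissue suggests incomplete penetration instead.

Prepare the remaining heads as follows, before they touch iodine.

1. Keeping the head damp, open a small slit at the junction of cornea and sclera on each side.
2. Free each lens from its suspensory ligament and accommodatory muscle.
3. Withdraw the lenses gently, leaving the eye cups in their sockets and the skull closed.
4. Stir each head at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v). Use fresh solution daily, initially for four days.

Support for this remedy is limited, so confirm on one head that the band has gone and the hindbrain is stained. Where cutting is forbidden, keep the lenses and treat nearby grey values as possibly biased by an unknown amount.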